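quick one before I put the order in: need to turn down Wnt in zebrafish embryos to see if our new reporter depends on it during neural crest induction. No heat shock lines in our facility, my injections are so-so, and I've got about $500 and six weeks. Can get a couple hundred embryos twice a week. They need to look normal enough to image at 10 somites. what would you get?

I'd get IWR-1-endo, a tankyrase inhibitor that works well in zebrafish. It goes in the water, and you can add it late enough to spare early axis formation. A small vial should cost roughly $100 to $200.

1. Make a 10 mM stock in DMSO and freeze aliquots.
2. Try 2.5, 5, 10 and 20 µM with matched DMSO, using about 20 embryos per condition.
3. Compare starting at shield and at 75% epiboly, treating until imaging. Crest induction is already underway during gastrulation, so much later risks missing it.
4. Choose the highest dose that leaves reasonable morphology, and repeat on three clutches. Stage by somite count, since a delay can mimic reduced signal.

Confirm Wnt suppression by axin2 or sp5l qPCR at bud stage. A foxd3 or sox10 in situ will help distinguish a silenced reporter from missing crest cells. If the reporter comes on before treatment, check its mRNA too, because fluorescent protein lingers.

With the remaining money, buy primers and Wnt-C59. It blocks Wnt secretion, giving you an independent mechanism and a fallback if IWR-1 is weak, though it also affects noncanonical signaling and can shorten the axis. Check that your IWR-1 order says endo, as exo is the much less active control.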